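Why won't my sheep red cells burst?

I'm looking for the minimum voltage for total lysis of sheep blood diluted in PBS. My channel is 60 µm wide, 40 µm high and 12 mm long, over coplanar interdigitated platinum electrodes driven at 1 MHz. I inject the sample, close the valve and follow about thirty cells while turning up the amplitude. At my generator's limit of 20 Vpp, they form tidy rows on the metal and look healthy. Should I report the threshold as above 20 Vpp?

Reporting that could write off a chip that works within your generator's range. Those rows are the signature of negative dielectrophoresis, which repels cells from the high-field edges and parks them mid-electrode, where the field is weak. Flow forces them over edge after edge, so open the valve and measure while pumping.

Mean speed is flow rate divided by cross-section. For you, 13 µL/hr gives about 1.5 mm/s and an 8-second transit. Once intact cells are exiting steadily, apply 20 Vpp, allow several transits, and compare inlet and outlet videos. Success means cells keep arriving while none emerge or pile up inside. They should return when you cut the power.

Cool the chip, drop about 1 V, and repeat until some get through. Do this at several speeds, expecting faster flow to need more voltage, and quote each lowest successful voltage with its speed and channel dimensions.

Keep exposures brief and discard runs whose outlet nears 50 °C, where heat damages red cells. Visual scoring is imperfect, so verify with an effluent count.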